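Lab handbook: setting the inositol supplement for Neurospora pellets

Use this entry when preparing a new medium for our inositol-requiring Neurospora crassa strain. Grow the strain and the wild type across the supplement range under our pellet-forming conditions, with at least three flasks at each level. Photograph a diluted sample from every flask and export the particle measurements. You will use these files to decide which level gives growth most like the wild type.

Equal proportional drops in solidity and aspect ratio leave morphology number almost unchanged, because it behaves as (solidity/aspect ratio)^1.5. A pellet that rounds up while sprouting patches of normal hyphae may therefore appear not to respond.

1. Chart diameter, aspect ratio and solidity individually against inositol. Separate charts expose changes that cancel in the score.
2. Find the percentage of fungal area lying in pellets, checking cutoffs on the outlines and excluding mats. Pellet dimensions say nothing about dispersed growth.
3. View the edges whenever solidity drifts away from wild type. Healthy sprouting, fraying and poor thresholding all lower it, and the number cannot tell them apart.
4. Rank levels by their distance from equally supplemented wild type in each of diameter, aspect ratio and pelleted percentage, with intervals across flasks. Omit solidity unless the images show it reflects recovery, because it can invert the order.
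5. Note unresolved defects, since full-sized pellets may still be elongated.
6. Cross-check against young hyphal length and length per branch on agar. The sprouting explanation comes from limited Aspergillus observations and needs confirming in Neurospora.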